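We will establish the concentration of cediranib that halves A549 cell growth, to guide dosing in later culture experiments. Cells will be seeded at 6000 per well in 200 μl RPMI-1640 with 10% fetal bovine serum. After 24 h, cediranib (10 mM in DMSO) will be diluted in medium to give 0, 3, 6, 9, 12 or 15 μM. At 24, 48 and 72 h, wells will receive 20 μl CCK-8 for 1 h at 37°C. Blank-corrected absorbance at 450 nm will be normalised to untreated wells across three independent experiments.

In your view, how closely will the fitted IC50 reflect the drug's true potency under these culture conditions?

The design compares treated with untreated wells, so any effect of the solvent would be counted as an effect of cediranib. DMSO also rises with dose, which makes it worth calculating how much the cells receive. Diluting a 10 mM stock to 3–15 μM gives 0.03–0.15% DMSO. A549 cells generally tolerate these amounts well over 72 h, and appreciable growth inhibition usually requires something approaching 1% or more. Even the highest dose should contribute at most a few percent loss of signal, which is comparable to ordinary well-to-well variation and far short of the 50% reduction being fitted. Matching DMSO across wells would be tidy, but is unlikely to shift the estimate meaningfully.

The remaining conditions suit the purpose. Seeding 6000 cells and allowing 24 h for attachment is conventional, a 1 h CCK-8 incubation with blank correction gives a practical measure of relative viable cell number, and three independent experiments will show reproducibility. Each exposure time should be fitted separately, using curves that cross 50% within the tested range. The IC50 will probably fall as exposure lengthens, so later dosing should use the value for the corresponding duration.

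The fitted IC50 should therefore reflect cediranib's growth-inhibitory potency in A549 cells in 10% serum closely, within normal assay variation, and be a sound guide for the later culture experiments.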